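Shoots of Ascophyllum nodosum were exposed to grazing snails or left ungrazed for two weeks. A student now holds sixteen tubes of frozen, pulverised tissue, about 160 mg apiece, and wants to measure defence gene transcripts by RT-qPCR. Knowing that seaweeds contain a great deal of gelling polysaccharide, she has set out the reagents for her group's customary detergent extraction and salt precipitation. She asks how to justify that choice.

Start by following the RNA from the broken cell to the final tube. Lysis releases it alongside RNases, wall polymers and any phenolics. To appear in the final measurement, it must escape digestion and then separate from that mixture.

Every transfer and precipitation forfeits some RNA, so a lengthy cleanup is justified only when it prevents a greater loss. Gelling polysaccharide alone does not establish this. Red seaweeds that make agar have relatively few interfering substances, and with them a brief guanidine and silica prep beats CTAB by around fourfold or more.

Next, consider what this lysate contains. Ascophyllum belongs to the browns and releases abundant phenolics, which can bind nucleic acids when oxidised, together with viscous alginate, which impedes flow through a membrane. Here the loss prevented by cleanup is likely to be large.

It follows that she should proceed as planned, with CTAB lysis, phenol-free chloroform extraction and lithium chloride precipitation, followed by DNase. Evidence for any single species is limited, so she should verify quantity and ribosomal RNA integrity on triplicates from one spare batch.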